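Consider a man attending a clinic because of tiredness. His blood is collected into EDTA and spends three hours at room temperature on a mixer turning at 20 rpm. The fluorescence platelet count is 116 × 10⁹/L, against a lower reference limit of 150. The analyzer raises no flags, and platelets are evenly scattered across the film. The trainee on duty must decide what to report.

Check the anticoagulant before adjusting anything. In citrate, three hours of gentle rotation hides about 30% of platelets in clumps, twice the loss at rest, so a mildly low result would be divided by 0.70 and would probably prove normal. Magnesium sulfate, although stable standing, suffers similarly on a mixer.

This specimen is in EDTA, where rotation scarcely alters the count, and nothing suggests EDTA-dependent clumping. Report 116 × 10⁹/L as mild thrombocytopenia, with no dilution or handling correction, and let the clinician follow it up in the ordinary way.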